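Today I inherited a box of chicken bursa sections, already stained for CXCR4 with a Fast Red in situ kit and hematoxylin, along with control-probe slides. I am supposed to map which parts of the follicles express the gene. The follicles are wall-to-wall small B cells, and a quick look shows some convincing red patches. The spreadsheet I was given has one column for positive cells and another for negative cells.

Can I trust that negative column? These cells are nearly all nucleus, so hematoxylin could bury weak dots, and I would end up mapping only the strongest expression. Fast Red is fluorescent, which means I can look without restaining.

I'll photograph each follicle in brightfield for cell outlines, then in Cy3 for dot counts. I'll enter "not detected" only when fluorescence falls below a threshold from the identically imaged negative control and the positive control confirms preserved RNA. Masking in bursa is only plausible so far, so I'll tally both readings for each cell.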